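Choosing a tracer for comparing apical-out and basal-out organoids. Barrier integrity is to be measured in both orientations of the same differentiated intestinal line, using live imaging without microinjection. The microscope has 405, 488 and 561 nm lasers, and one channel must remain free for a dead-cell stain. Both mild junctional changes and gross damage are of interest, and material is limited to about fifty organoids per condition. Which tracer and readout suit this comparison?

I'd use 4 kDa FITC-dextran in the bath at about 1 mg/ml on the 488 nm line, with propidium iodide on 561 nm. It is small enough to reveal moderate junctional opening, fills grossly damaged organoids rapidly, and avoids the active transport that can affect small anionic dyes.

Take a pre-tracer image, then an equatorial confocal section every five to ten minutes for an hour, leaving the tracer in place. Record each organoid's background-corrected interior-to-bath ratio. The early slope reports mild changes, while rapid equilibration with dead-cell staining indicates gross damage. Continuous measurements get much more from fifty organoids than positive or negative scoring, and I'd split them across three independent preparations.

Tracer crosses in opposite directions in the two orientations, and apical-out organoids often have little cavity. Measure only cell-free interior space, and compare each orientation with its own untreated and EDTA-treated controls (2 mM in calcium-free buffer). Adding EDTA at the end of the run saves material. Image both in suspension so that matrix doesn't delay access, releasing basal-out organoids gently just beforehand, and confirm polarity afterwards with phalloidin.

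If a pilot misses mild injury, add Cascade Blue hydrazide on 405 nm as a smaller tracer, checking that controls exclude it. Take care if you substitute Lucifer yellow: intact apical-out organoids exclude it, but healthy basal-out ones can pump it into the lumen, probably through BCRP. This varies between cultures, so check untreated controls. If their lumens brighten, preload for 30 minutes at 37°C and measure retention, confirming that EDTA releases the dye. If apical-out organoids lack a measurable cavity, score dextran penetration between cells instead.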